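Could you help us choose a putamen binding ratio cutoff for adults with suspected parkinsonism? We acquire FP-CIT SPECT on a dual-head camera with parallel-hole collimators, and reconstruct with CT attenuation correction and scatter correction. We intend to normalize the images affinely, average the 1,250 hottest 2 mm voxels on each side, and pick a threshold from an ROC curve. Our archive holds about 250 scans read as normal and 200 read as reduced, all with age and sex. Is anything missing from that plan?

Settle how you will handle head size before you draw the curve. With a constant voxel count, smaller heads yield higher ratios, by around 10% per standard deviation of the registration's volume factor, so one threshold may treat patients unequally. Scaling the count roughly halves that trend on multiple-pinhole images without attenuation or scatter correction. That benefit hasn't been established for a setup like yours, but your normal scans let you test it.

First, bring every scan into MNI space with a 12-parameter affine fit. From the matrix A that takes native millimeters to template millimeters, with no voxel-size scaling, obtain the volume factor DET = |det(A[:3,:3])|. Confirm that it is larger for smaller heads and lies mostly between 0.9 and 2.0.

Second, define the reference as the 75th percentile of uptake in brain parenchyma outside the striata, thalamus, brainstem and cerebellum.

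Third, using roomy putamen masks of about 57 ml each, take two means per side. One uses your 1,250 hottest voxels, and the other uses the hottest round(1,250 × DET^0.6). Convert each to SBR = (mean / reference) − 1, and keep the lower side for each version.

Fourth, in the normal scans alone, regress each SBR on DET with age and sex as covariates. There are three ways to proceed.

- If the fixed count has a positive slope, and scaling both shrinks it and narrows the spread, use the scaled count.
- If most of the slope is still there, use fixed-count SBR − μ × (DET − mean DET), with the slope μ and mean DET taken from your normal scans.
- If there was no slope to begin with, or scaling makes it negative, stay with 1,250 voxels.

Finally, calculate the chosen measure for the whole archive. Each version needs its own threshold, so derive your normal limits, ROC curve and cutoff from those final values.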